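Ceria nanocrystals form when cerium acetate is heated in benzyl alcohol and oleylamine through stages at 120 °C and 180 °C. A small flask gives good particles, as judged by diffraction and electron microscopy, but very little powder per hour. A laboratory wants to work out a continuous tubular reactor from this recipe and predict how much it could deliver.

The organic medium boils above both stage temperatures and mixes poorly with water, whereas water boils below both. The design follows from that gap.

Solids form in the heated liquid, so a lone reaction stream blocks its tube. Adding water at a cold T-junction divides the stream into droplets. At atmospheric pressure, vaporizing water expands more than a thousandfold, while the organic droplets remain liquid. That expansion should sweep them onward, although this mechanism is inferred. Pressurizing would restrain it, so leave the outlet open, secured in a vented vessel behind a fume hood shield.

Feed 0.05 M precursor at 2 mL/min and water at 1.5 mL/min through 1 mm bore fluoropolymer tubing, allowing 3 m for each temperature and 3 m for cooling.

Residence time equals πr²L/Q for radius r, length L and total flow Q only if volume is conserved. Steam breaks that assumption, so time a tracer. Cerium is still conserved, so maximum output is 0.05 mmol/mL × 2 mL/min × 172 mg/mmol, or about 17 mg of oxide per minute.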